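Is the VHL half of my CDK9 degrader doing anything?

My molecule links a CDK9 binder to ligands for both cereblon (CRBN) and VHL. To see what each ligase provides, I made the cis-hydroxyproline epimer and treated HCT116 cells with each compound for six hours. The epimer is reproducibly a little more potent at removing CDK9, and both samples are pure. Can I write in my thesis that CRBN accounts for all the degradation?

Curves like yours arise from two things together: how much compound is available inside the cell, and how efficiently it degrades once there. Flipping the hydroxyproline stereocenter removes VHL binding but can also increase availability. With CRBN still recruited, the epimer may come out ahead even when VHL matters greatly to the parent. Your data therefore leave the question open.

The deciding experiment uses your parent compound in wild-type and VHL-null HCT116. Compare both potency and speed of CDK9 loss, and call VHL dispensable in these cells only if neither changes. If you have no knockout, pretreat with 20 µM VH298 and verify that this blocks a VHL-only degrader. Include the epimer as well, because any lead it keeps without VHL must have another source.

Next, run a CRBN NanoBRET displacement assay and work out IC50(live)/IC50(lysed) for each molecule. Take live readings at, say, four and eight hours, as gaps can grow. Similar lysed IC50s with a reduced ratio for the epimer point to higher exposure. Support for this effect is limited and indirect, so let your own measurements establish its size.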